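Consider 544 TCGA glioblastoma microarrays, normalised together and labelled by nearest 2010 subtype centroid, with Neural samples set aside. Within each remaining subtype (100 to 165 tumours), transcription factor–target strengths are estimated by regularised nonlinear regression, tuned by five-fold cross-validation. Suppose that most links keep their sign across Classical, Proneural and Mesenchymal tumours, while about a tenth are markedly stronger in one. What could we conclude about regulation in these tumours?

The labels deserve a first look, because Neural is now thought largely to reflect admixed normal brain. Reclassifying into three subtypes would restore those samples and move some borderline tumours. To overturn your pattern, though, it would have to change a large share of each group. The three retained classes have recognisable cores, and occasional misassignment tends to blur their differences. Setting Neural aside probably removes some of the least pure samples, so I would not worry much about the scheme.

Cell composition matters more for individual links. Mesenchymal tumours tend to contain more macrophages and microglia, so a myeloid factor and its targets can rise together simply with infiltration. Cross-validation would reward that association. It could explain a fair number of Mesenchymal-specific links, although it is less likely to explain the pattern across all three groups.

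Separate regularised fits also differ by chance, and shrink a link more where its factor varies less. With 100 to 165 tumours per fit, this could contribute appreciably to your tenth. Refitting with shuffled subtype labels and comparing each factor's expression range would show how much.

You could reasonably conclude that the subtypes share a largely common set of factor–target associations, with differences mainly in strength and confined to a minority of links. That is consistent with a shared regulatory programme tuned by subtype, though it does not demonstrate direct regulation. Treat the tenth as candidates, favouring those that exceed the shuffled background, survive adjustment for purity and involve factors expressed in malignant cells.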